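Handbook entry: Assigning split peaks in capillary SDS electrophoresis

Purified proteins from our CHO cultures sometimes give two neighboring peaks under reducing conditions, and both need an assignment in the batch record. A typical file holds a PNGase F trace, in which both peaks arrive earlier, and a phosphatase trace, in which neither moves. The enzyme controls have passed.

1. Denature one sample, add nonionic detergent to counter the SDS, and digest with PNGase F. Glycans or folding may conceal a response to even demonstrably active phosphatase.
2. Incubate half with phosphatase and cofactors, and half with matching buffer, so that only the enzyme differs.
3. Compare the traces. Peaks that merge only with phosphatase probably differ by phosphorylation.
4. Check that total area is conserved, because degradation can imitate merging.

Evidence for this hidden response is limited and comes from gels, so confirm the assignment by mass spectrometry.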